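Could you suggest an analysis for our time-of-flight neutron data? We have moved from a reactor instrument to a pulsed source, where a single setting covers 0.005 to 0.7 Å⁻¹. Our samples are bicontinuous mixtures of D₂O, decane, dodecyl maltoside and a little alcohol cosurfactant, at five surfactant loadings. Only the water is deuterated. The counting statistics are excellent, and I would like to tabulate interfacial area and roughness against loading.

The wider range helps, but maltoside headgroups can bias the standard tail fit on any instrument. They probably form a separate scattering layer, whose extra signal lowers the fitted roughness t and raises the area S/V even when the residuals look good. That explanation remains untested and would need contrast variation.

First, fit each peak with the Teubner–Strey model for the period d and correlation length ξ. Fix the incoherent background independently if possible, since a floating value can swallow the excess. Subtract it and provisionally fit I = Kq⁻⁴exp(−q²t²).

The deciding test is whether q⁴exp(q²t²)I levels off beyond the peak. If a shoulder or rise survives reasonable changes in background and t, withhold t and omit S/V. Do not trim the window.

For curves with plateaus, calculate S/V = πφ(1−φ)K/Q, treating Q = ∫q²I dq identically throughout. Here φ is oil volume divided by oil-plus-water volume. Then evaluate (d/2)(S/V)/[φ(1−φ)]. Values well above 6–7 suggest inflated area. Tabulate d and ξ as your main results, and label any retained S/V and t as apparent.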